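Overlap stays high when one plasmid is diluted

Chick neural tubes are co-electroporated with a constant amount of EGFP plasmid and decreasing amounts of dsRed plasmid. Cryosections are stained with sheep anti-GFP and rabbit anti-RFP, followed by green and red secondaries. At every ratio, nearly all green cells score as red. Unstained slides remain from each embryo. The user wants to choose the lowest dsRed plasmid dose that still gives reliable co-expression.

Picking the lowest dose from these counts could leave most green cells without the second reporter. Some rabbit anti-RFP antibodies stain EGFP, which holds apparent overlap high however little dsRed is present. Neither the efficiency expected of co-electroporation nor occasional red-only cells rules this out.

1. For a quick check, mount a spare slide without anti-RFP and image native dsRed. Native signal in nearly all green cells supports real overlap. A large shortfall raises suspicion, although dim dsRed can go undetected.
2. For the deciding test, electroporate embryos with each plasmid alone. Match the original fixation, complete antibody mixture and acquisition settings.
3. Measure red intensity over the full range of green brightness in the EGFP-only embryos. These cells should show only background.
4. Where they show more, withhold anti-RFP from an adjacent section. If that removes the signal, the primary is implicated. Otherwise, examine secondary binding, channel bleed-through and tissue autofluorescence.
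5. Change a cross-reacting primary and repeat both controls, or base the titration on native dsRed. To compare native and antibody signals within a cell, move the secondary to far-red, because the present one overlaps dsRed.
6. Derive thresholds from the controls, verify that EGFP-only cells are red-negative and dsRed-only cells are detected, and recount every dose.

To estimate the error, call the fraction of EGFP-only cells scored red c and the observed overlap f. True overlap is (f − c)/(1 − c), provided EGFP levels are comparable and all dsRed cells are detected. For example, if c were 0.75, an apparent 80% would correspond to just 20%. With c close to one, the calculation is unreliable and restaining is required.

Support for this cause is qualitative and limited to one antibody in culture. Many anti-RFP antibodies are specific, so run the controls before discarding yours.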